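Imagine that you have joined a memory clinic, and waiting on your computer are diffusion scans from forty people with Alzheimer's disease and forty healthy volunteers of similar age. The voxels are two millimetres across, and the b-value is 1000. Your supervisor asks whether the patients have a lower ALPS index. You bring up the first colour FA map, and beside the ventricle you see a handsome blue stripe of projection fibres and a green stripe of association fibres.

Where do you click? Most of you would go for the cleanest colour. But colour works like an election in which only the winner is announced. Some axons in that voxel may run left to right, and neither the hue, the main eigenvector nor FA will reliably warn you.

Now recall the index. On top is Dxx from both stripes, summed. Underneath is projection Dyy plus association Dzz. Those hidden axons feed the top. In a simple model, they add f times the quantity r minus the true index, where f is their fraction in both regions and r is their axial-to-radial diffusivity ratio. Take f as a tenth and r as four, and a true 1.30 reads as 1.57. That could pass for a disease effect! And if your patients have lost those axons, the controls get the bigger boost.

So change the map you click on. From your b = 1000 tensors, compute lambda two over lambda three, the middle eigenvalue over the smallest. Copy the colour map and turn every voxel above 1.8 black. That number is empirical, so pilot it, make sure familiar crossings go dark while coherent tracts remain, and then stick to it.

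Blind yourself to who is who. With both maps open, find where the stripes are most distinct alongside the ventricle bodies. On the darkened version, set a two-by-two box in each stripe, left and right, shifting any that catches black or a lesion. If you had multiple shells, you could also inspect orientation distributions for sideways peaks, although that addition is unproven.

Finally, start afresh on the ordinary map and show us both answers. Expect the masked one to be lower and usually less variable. If the gap between groups narrows, some of it may have been fibre anatomy.

Stay modest, though. You will miss faint crossings and those under about fifty degrees. Your mask resembles the index, so it trims high values automatically, possibly including real signal. And the evidence is thin, with no tracer or tractography confirmation, so you have no validated measure of glymphatic flow.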